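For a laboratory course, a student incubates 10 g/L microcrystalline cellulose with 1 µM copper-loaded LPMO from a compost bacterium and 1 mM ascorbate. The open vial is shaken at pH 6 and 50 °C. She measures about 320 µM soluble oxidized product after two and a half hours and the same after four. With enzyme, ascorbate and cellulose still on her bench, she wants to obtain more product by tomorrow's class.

**Must the ascorbate be used up?**

No. Each cleavage costs about one ascorbate, and 320/1,000 is only 0.32. Despite other losses, reductant may remain after the enzyme fails.

**What should she try first, and why?**

She should add only 1 µM fresh enzyme. Including another 1 mM ascorbate can reduce the yield, probably because excess peroxide damages the LPMO.

**How can she check this for her enzyme?**

She can give separate portions enzyme, ascorbate, both or nothing, then compare dilution-corrected product after 20 hours. Ascorbate is worth including only if the combination surpasses enzyme alone.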